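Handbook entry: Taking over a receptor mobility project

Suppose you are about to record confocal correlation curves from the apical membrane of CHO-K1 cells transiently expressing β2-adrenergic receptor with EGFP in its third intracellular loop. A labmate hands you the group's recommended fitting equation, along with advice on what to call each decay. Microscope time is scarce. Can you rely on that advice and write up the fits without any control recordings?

You can rely on the model below, but check a few cells before naming its fast component. This construct gives a decay around 100 ms from lateral receptor movement and another around 1 ms. The latter resembles blinking but comes from fluorescent material diffusing within the cell. It contributes a fifth to a third of the diffusion amplitude, even when blots reveal no free EGFP.

1. Fit slow 2D plus fast 3D diffusion, keeping a photophysics factor because EGFP does flicker on the microsecond scale.

   G(τ) = (1/N) · [1 − T + T·exp(−τ/τT)] · [(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)·√(1 + τ/(s²·τfast)))] + G∞

   N is the apparent particle number, T the dark fraction, and τT its relaxation time, about 5 µs. The diffusion times are τslow and τfast, f is the fast share, s is the calibrated axial-to-lateral focal ratio, and G∞ is the offset.

2. Inspect the weighted residuals, because adjusted R² barely separates the models. The second diffusion term flattens them, while an extra blinking exponential leaves strong deviations.

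3. Open the pinhole from 50 to 100 µm without changing laser power. A larger observation volume takes longer to cross, so diffusion times lengthen, whereas blinking times hardly move.

4. Shift the focus toward the cytoplasm to locate the source. Intracellular material raises f, from roughly 0.2 to 0.4, with both diffusion coefficients unchanged.

5. Keep f out of claims about receptor pools or trafficking. Intact receptor on vesicles is a likely source, but soluble fluorescent material has not been excluded.

6. Name the component from its behavior, since timescale alone misleads. Call it blinking only if its time holds still while the wider pinhole lengthens the slow time. When it passes steps 3 and 4, write it up as "fast intracellular diffusion."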